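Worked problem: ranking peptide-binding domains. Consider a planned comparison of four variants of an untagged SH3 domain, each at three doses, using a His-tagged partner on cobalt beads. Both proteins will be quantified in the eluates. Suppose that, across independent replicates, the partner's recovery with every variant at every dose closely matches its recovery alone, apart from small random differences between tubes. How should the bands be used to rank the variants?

Use the conventional ratio of prey to recovered bait. Convert the bands to molar amounts with standard curves, keeping within the linear range of the stain. Subtract the SH3 domain recovered on beads without bait, and divide the remainder by the bait in the same lane. Average the replicates and compare variants at equal doses.

This ratio fails as a loading correction when the prey changes how much bait is retrieved. His-YfdR on cobalt beads is the known example: its yield climbs with wild-type E. coli DnaA but stays level with the weak binder F46A, so division conceals some of the difference in captured DnaA. Such a pair is compared by background-corrected prey at constant bait input, with bait yield shown separately.

The problem as posed supplies the evidence that rules this out. Bait recovery agrees with bait alone for all variants and doses, so no variant receives a systematically larger denominator. The remaining fluctuation is the handling variation that normalization is meant to remove. Divide by recovered bait and rank the four variants on that basis.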